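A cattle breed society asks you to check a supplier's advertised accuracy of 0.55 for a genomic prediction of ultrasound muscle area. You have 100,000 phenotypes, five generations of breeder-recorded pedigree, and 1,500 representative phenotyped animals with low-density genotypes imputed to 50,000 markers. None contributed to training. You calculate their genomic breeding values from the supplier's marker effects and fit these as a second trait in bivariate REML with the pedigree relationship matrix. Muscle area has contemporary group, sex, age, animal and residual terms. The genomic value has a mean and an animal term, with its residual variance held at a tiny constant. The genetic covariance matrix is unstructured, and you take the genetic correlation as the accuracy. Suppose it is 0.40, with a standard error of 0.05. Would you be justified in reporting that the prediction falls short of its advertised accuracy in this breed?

The gap of 0.15 is three standard errors, so sampling alone is an unlikely explanation. The animals are representative and independent of training, and the phenotype model handles the obvious environmental effects. A genetic correlation is also the right scale for accuracy, with no further division by the square root of heritability. But its standard error describes uncertainty within my model, and says nothing about whether that model fits.

Why should the genomic value have no residual? A sum of marker effects is perfectly additive in principle. My constraint, though, requires the values I calculated to follow the relationships that breeders recorded. Those values contain imputation errors, and nothing tells me that the parentage or sample identities have been verified. A calf assigned to the wrong sire will depart from its supposed family, and with the residual fixed near zero, REML must treat every such departure as inherited variation.

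Noise forced into the animal term inflates the genomic value's genetic variance, which sits in the denominator of the correlation. False pedigree links also weaken its covariance with relatives' phenotypes, and most of my 100,000 records connect to the genotypes only through that pedigree. Both effects can pull the estimate down, although pedigree errors also alter the estimated variance of muscle area, so the net bias is uncertain. Imputation alone would need an accuracy near 0.73 to turn 0.55 into 0.40, which would be unusually poor. Yet these errors need not explain the whole gap. If the corrected estimate were 0.46 with similar precision, its 95% interval would include the advertised figure.

I would not report a shortfall yet, though it may well be real. I would first refit with the genomic value's residual variance and the residual covariance free, and check recorded relationships against the markers, correcting any conflicts. A heritability clearly below one would show that my constraint was wrong. Only if the correlation remained clearly below 0.55 afterwards would I tell the society that the prediction underperforms.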